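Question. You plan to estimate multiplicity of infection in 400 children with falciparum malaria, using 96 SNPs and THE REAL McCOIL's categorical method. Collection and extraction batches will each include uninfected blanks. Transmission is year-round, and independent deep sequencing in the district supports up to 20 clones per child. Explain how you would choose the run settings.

Model answer. Cross-contamination is the obvious concern, but the blanks already monitor it. The choice that matters is the upper bound, since a model allowed implausible values sometimes returns them. At low transmission, a maxCOI of 20 can give very high estimates to single-clone samples without heterozygous calls, for reasons still unsettled.

Lowering the cap helps when it removes values that nobody in the population has. In this district, infections of up to 20 clones are credible, so a tight cap would hide real complexity. Although SNP estimates are rough at such high multiplicities, tightening would not repair them. I would therefore set maxCOI to the customary, generous 20, choose a starting value within it, and run as usual.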